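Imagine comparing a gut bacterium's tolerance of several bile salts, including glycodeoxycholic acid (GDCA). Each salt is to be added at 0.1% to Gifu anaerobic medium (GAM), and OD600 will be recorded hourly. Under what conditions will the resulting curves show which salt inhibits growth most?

OD600 measures light lost through scattering and absorption, so it tracks growth only while the medium's contribution stays predictable. A solidifying broth removes that assurance, and limited experience suggests that 0.1% GDCA gradually solidifies GAM. Flow must therefore be checked first.

Incubate 0, 0.05% and 0.1% GDCA and the other salts at 0.1%, with and without cells, tilting hourly throughout the assay period. Keep 0.1% GDCA if it flows. Otherwise, use 0.05%, or less if necessary, and report the unequal doses. If you need a dose that thickens, measure a growth endpoint on MRS agar.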